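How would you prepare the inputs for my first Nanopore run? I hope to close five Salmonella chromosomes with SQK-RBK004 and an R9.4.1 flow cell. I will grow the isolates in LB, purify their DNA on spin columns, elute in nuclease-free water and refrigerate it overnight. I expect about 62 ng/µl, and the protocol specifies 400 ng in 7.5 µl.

Extract will fill most of that volume, so it is sensible to ask what comes with it. Accompanying substances can cancel the benefit of extra sample, as happens when pooling seawater extracts lets one class of surfactant hide another from a dye.

With this kit, the reported offender is Qiagen EZ1 elution buffer, possibly because of its sodium azide. People using it should stop at 2 µl and accept less DNA, since about 125 ng can still close a chromosome.

That problem requires the buffer to be present. Your purified DNA will be in water, the same liquid used to top up the input, so all 7.5 µl is available. Pipette 6.5 µl of extract for about 400 ng, add 1 µl of water, and follow the protocol.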